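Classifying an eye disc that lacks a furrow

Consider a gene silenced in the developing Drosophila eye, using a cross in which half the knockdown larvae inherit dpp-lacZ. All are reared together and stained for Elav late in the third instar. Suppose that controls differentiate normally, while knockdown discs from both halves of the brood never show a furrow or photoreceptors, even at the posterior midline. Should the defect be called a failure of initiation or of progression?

Call it a failure of initiation. A missing furrow would be suspect if it occurred only in reporter carriers. That happens with partial Cdc16 knockdown in the eye disc, where dpp-lacZ converts poor progression into no furrow at all, while controls carrying it still form one.

Here, however, the siblings that did not inherit the reporter also lack both furrow and photoreceptors. Those animals show what the knockdown does by itself, so the necessary comparison is already in hand. Record that the knockdown prevents initiation, and proceed with the analysis.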